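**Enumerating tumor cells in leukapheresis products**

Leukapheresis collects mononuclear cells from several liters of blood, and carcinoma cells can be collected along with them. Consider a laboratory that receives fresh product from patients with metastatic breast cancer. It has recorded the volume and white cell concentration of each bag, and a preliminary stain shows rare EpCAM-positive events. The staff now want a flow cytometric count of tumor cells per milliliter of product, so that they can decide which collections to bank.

Some circulating tumor cells carry the leukocyte antigen CD45, possibly acquired from leukocyte vesicles. A conventional CD45-negative gate therefore removes part of the population being counted.

Identify leukocytes with CD3, CD14, CD16, CD19, CD20 and CD56 pooled in one channel, omitting any marker the tumor itself expresses. Assign CD45 a separate channel. Gate scatter and singlets generously, select live, nucleated cells, and set the EpCAM threshold using fluorescence-minus-one controls and fully stained healthy donor material. Retain three EpCAM-positive groups:

- Group A is lineage-negative and CD45-negative.
- Group B is lineage-negative and CD45-positive.
- Group C is lineage-positive and is collected separately, because tumor cells can also carry CD3, CD14 or CD16.

Image B and C to reject leukocytes and doublets. Ideally, also look for copy-number alterations absent from the patient's white cells.

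The concentration is (A + B + verified C) / mL of product analyzed. Report each group as well.

The supporting evidence is limited and comes from ordinary blood draws, so establish each group's background in equivalent healthy donor product before ranking collections.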